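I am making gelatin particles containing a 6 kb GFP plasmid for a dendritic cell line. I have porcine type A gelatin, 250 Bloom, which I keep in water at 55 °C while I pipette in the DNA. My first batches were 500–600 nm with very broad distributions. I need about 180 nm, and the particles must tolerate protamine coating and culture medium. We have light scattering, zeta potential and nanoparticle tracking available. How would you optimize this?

What stands out is that your gelatin is still at 55 °C when the DNA arrives. Although hot chains sound ideal for wrapping DNA, expect them to give much less uniform particles of over twice the diameter. Compact packing may need helices that melt above roughly 40 °C, though that is unproven. Fix this first.

1. Dissolve the gelatin at 55 °C in purified water, around pH 6, without added salt. Prepare concentrations from 2 to 10 mg/mL and dilute the plasmid to 100 µg/mL. Gelatin concentration equals mass ratio times DNA concentration, so 4 mg/mL gives 40:1.
2. Bring every solution to 37 °C, checking the liquid temperature in a spare tube. Even room temperature beats hot mixing, and the advantage of 37 °C over it is less certain.
3. Add DNA to an equal volume of gelatin and vortex at top speed for one minute.
4. Measure diameter, polydispersity and zeta potential at each ratio. Find where the charge crosses zero and choose a measured ratio slightly to one side, seeking 150–200 nm and an index near 0.2. Never interpolate, because micron-sized aggregates can form between two good ratios.
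5. Before coating, give the assembled particles four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C. This is thought to gel them, and it avoids crosslinkers that might bond to your plasmid.
6. Count cycled and uncycled particles by nanoparticle tracking before and after four hours in medium at 37 °C. Cycling should leave several times more, although you may still lose over half.

The evidence covers one gelatin, with the temperature and cycling effects each established at only one ratio. Compare mixing at 23, 37 and 55 °C with your material, and include an uncycled control in your first transfection.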